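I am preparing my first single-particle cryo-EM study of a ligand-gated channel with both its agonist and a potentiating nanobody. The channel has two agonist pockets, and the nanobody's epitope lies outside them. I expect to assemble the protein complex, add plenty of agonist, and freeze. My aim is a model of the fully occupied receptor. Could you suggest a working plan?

Let the agonist bind before the nanobody goes in. Excess agonist does not guarantee density in every uncovered pocket. In engineered α3β3γ2 GABAA receptors in nanodiscs, adding α3NB83 first leaves one pocket closed with no GABA to be seen. For that system, 200 µM GABA followed by 5 to 7 µM nanobody gives density in both. Whether other channels or potentiators behave alike is unsettled, so treat this order as a sensible starting point.

In your map, list all the subunits that the nanobody contacts and examine their pockets especially closely. Use one display level for both sites, chosen to show strong agonist density in the better one.

To test your own system, divide a preparation into replicates of each order, including silent-binder and nonspecific-binding controls. Measure binding of your agonist in radiolabeled form, without washing, at your grid concentrations and times. A repeatable shortfall with nanobody first, down to about half, indicates lost occupancy. Equal binding means you should revisit map quality before calling any site empty.

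Freeze the agonist-first sample, and build each ligand on its own density.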